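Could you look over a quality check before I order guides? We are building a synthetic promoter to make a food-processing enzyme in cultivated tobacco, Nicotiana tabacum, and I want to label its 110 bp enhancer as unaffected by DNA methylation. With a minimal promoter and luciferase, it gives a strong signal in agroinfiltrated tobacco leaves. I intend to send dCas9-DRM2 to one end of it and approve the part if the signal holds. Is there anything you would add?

Add a demethylase before you approve it. Agroinfiltrated reporters in N. benthamiana can behave as though the plant has already methylated them. If your tobacco does likewise, a sensitive enhancer could pass because DRM2 has nothing left to do. The evidence is narrow and may not transfer, so measure methylation too.

First, order a central guide as well as guides for both ends, and use them one at a time. The edit seems to stay near its target.

Next, run those and a scrambled guide with dCas9-TET1, dead TET1 and plain dCas9, making comparisons on shared leaves. Keep active and dead DRM2, and add promoter-only and known insensitive reporters.

Then divide targeting/scrambled luminescence for active TET1 by the equivalent for dead TET1, and test its logarithm against zero across plants. Dimming specific to active TET1 means the enhancer relies on methylation, while brightening means methylation restrains it.

Finally, bisulfite sequence targeted and scrambled samples. Approve only if methylation shifted while output held. If the baseline is saturated, try adding methylation with dCas9-MQ1(Q147L) in Saccharomyces cerevisiae, although a negative there cannot certify a plant part.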